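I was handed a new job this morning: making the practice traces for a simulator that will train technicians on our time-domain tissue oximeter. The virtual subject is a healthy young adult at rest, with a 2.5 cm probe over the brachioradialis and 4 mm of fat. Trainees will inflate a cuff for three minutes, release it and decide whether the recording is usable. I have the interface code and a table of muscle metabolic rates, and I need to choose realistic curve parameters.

The usual route would be to convert oxygen consumption into a slope or copy a continuous-wave trace, but either could make my curve about two and a half times too steep. I have to simulate what this instrument reports, and that depends on its algorithm and the tissue it samples. Nor can I argue that seeing deeper makes it drop faster. A bulk fit still includes skin and fat.

I'll use values suited to this device type and site, starting at 70% and subtracting 4 points for each minute. Held linear, that ends at 58%. Copying a clinical monitor's 11 or so would end at 37% and teach people to distrust normal recordings. I'll vary typical slopes between 3 and 5, then add recovery at about a point per second and an overshoot.

Trainees also need a finger pulse channel, so they can judge occlusion independently.

These defaults have a slim evidence base. I'll check them against first-minute fits from our own machine, and get separate references for any leg or exercise scenario.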